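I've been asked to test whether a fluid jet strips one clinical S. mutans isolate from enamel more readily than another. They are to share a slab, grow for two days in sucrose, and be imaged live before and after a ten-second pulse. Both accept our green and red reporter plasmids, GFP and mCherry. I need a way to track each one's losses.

Whatever I add for tracking will be there while the structure under test is being built. If it alters that structure in only one competitor, every later measurement inherits the bias.

A jet may well remove mounds and lawns differently. And an mCherry construct can push one clinical S. mutans isolate into aggregates without affecting another, though the evidence is slight and unexplained. I could end up reporting a plasmid's effect as an isolate's grip on enamel, in either direction.

Before any jetting, then, I'll construct green and red versions of both and compare their architectures in pure culture. Similar growth or starting biomass won't prove the tags harmless. I'll include the plasmid-free parents, counterstain all six alike, and image five sites per slab across three independent experiments. The shared slabs get only a pair whose thickness, coverage and aggregate size agree with their parents'. Failing that, I'll try another vector.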